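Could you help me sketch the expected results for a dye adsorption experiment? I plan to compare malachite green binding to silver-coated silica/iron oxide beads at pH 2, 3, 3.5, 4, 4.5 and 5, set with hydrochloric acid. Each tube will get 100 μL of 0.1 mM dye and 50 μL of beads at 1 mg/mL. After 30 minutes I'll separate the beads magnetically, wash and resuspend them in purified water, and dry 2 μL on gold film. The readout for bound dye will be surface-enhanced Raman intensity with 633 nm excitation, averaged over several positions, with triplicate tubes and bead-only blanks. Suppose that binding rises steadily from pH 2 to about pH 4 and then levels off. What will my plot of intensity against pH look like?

Let's start with what the laser sees. At 633 nm we are in resonance with the green dye cation, and most of the signal comes from molecules close to silver. Intensity therefore depends on how much dye remains, its chemical form and how well the silver enhances it.

Could we get a rising curve even if binding were constant? Strong acid protonates malachite green to a form that absorbs less red light. However, that transition lies mostly below pH 2, so only a minority is affected in our most acidic tube, and very little by pH 3. Protonation is also rapidly reversible, and we wash and resuspend every sample in purified water before drying. The dye is therefore measured in much the same form whatever its incubation pH. Conversion to the colourless carbinol matters mainly above our range.

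What about the silver? Hydrochloric acid supplies about 10 mM chloride at pH 2, which could alter the surface and its enhancement in a way that survives washing. That falls to 1 mM at pH 3 and 0.1 mM at pH 4, and silver does not readily dissolve in such dilute acid. We might see some displacement of the lowest point, but probably not a different overall shape. With constant binding we would expect a roughly flat plot, while our bead-only blanks should lack the dye's characteristic bands.

So we sketch intensity near 1,617 cm⁻¹ as lowest at pH 2, climbing through pH 3 and 3.5, and flattening across pH 4, 4.5 and 5. The plot should follow the binding curve you have supposed. We label the vertical axis as relative intensity, since twice the signal need not mean exactly twice the bound dye.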